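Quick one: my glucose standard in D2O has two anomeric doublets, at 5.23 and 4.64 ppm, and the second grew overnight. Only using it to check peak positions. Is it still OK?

Yes, it's fine. You are seeing mutarotation: the doublet at 5.23 ppm is alpha glucose and the one at 4.64 ppm is beta. Crystalline glucose is usually the alpha form, and in solution it settles over several hours to about 36% alpha and 64% beta.

Only the intensities change, so you can use the peak positions as they are. The equilibrated solution is also the better match for glucose in real samples. If you use water presaturation, the beta doublet may look smaller than expected because it sits close to the HDO signal.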